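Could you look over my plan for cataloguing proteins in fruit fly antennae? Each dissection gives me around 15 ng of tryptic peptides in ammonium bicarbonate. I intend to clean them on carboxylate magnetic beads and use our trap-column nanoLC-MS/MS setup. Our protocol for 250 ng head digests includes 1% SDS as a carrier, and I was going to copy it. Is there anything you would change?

Replace the SDS with polyethylene glycol (PEG). The SDS concentration that bead clean-up can handle drops with peptide input. Even 5% is manageable at 250 ng, but near 10 ng, expect 1% to broaden peaks and cost about three quarters of your identifications. Dropping to 0.1% SDS only approaches break-even, whereas PEG can put you ahead of uncleaned digest.

Make a 2% solution in water from equal amounts of PEG 200, 400, 600, 3000, 4000 and 8000. Put 0.75 µL into 14.25 µL of antennal digest for 0.1% final. Follow with 6 µL washed beads (50 µg/µL, half hydrophilic and half hydrophobic) and 399 µL acetonitrile. Mix, allow 5 minutes for binding and 2 on the magnet, and draw off the solvent.

After two washes with 500 µL acetonitrile, collect two 54 µL elutions in 2% acetonitrile. Clear them at 20,000 × g for 10 minutes, concentrate, acidify and inject from a vial containing 0.001% PEG 20,000.

Support for this comes only from plant material, so first try 0, 0.01 and 0.1% PEG on diluted, detergent-free head digest, in triplicate beside unprocessed controls.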